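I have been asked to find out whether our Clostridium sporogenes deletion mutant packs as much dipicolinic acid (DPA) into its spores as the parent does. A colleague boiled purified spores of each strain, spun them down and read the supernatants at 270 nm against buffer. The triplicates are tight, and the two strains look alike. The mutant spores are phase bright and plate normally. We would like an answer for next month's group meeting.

Before I write "normal DPA", I need to know what is absorbing. Proteins and nucleotides contribute at 270 nm, and a buffer blank removes neither. Spores with almost no DPA can give a high reading without ever being boiled, and triplicates would simply repeat that error. What I am missing is an unboiled control for every preparation, plus an assay specific for DPA.

1. I will make three independent preparations per strain, since the background varies by batch. I will check counts per OD600 unit, because losing DPA can change refractility.
2. From each, I will take two 1 ml aliquots of about 2 × 10^7 spores. One gets boiled for an hour while the other sits at 37°C. Then I will pellet both.
3. I will report both supernatant readings and ΔA270 = boiled − unboiled. A high starting value that barely rises could mean interference or leaked DPA.
4. To distinguish these, I will add 10 µl of each supernatant to 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, I will read fluorescence, exciting at 270 nm and collecting at 545 nm.
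5. Standards go in the same buffer, as phosphate can suppress the signal. Within their linear range, DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.

If the assays conflict, I will believe terbium, provided I recover DPA spiked into the extract. A substantial unboiled terbium signal would suggest leakage or early germination.

Brightness and normal plating do not reassure me, since DPA-less spores can show both. Wet-heat sensitivity and reduced density are better clues.

The mutant may still be fine. This background is known from DPA-less Clostridium difficile mutants, and I cannot say whether our species shares it. My paired tubes will tell me.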